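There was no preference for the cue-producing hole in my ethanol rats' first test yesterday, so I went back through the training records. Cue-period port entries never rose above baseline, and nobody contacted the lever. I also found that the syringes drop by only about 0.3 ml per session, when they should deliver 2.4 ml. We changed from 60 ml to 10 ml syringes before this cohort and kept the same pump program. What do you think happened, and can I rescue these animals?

The syringe change almost certainly left them with too little ethanol to learn about the cue, and they are probably rescuable. The pump moves the plunger a fixed distance, so a narrower barrel delivers less. Yesterday's test therefore says nothing about conditioned reinforcement.

However, a typical 10 ml syringe has about 30% of the cross-section of a 60 ml one, so you should have seen about 0.7 ml. Getting 0.3 ml suggests a second problem, such as a slipping barrel or a gap behind the plunger. Refit the 60 ml syringes or reprogram, prime the lines, and weigh a full session's output at every port.

Remove the nose pokes and check that the rats still drink ethanol, giving a week of intermittent home-cage access if intake has slipped. Run one or two magazine sessions, then repeat the full training, with controls on their usual contingency. Check that ports are dry afterwards.

Learning may be slower because they have had many barely rewarded cue presentations. Retest only once lever contacts or cue-period entries clearly rise. If both remain flat after your usual training length plus about a week, despite confirmed drinking, start a new cohort. Either way, report these animals separately, and log syringe volumes daily from now on.

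When you retest, plan about four daily sessions, since preference for an ethanol cue may appear only after the first, and only in sign-trackers. This delay doesn't occur in every setup, so check both holes session by session.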